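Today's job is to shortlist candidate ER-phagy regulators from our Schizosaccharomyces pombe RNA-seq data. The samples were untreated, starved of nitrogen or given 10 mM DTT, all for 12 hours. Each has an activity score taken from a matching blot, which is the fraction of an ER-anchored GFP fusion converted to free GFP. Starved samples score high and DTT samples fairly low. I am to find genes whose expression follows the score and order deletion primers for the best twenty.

The low-scoring treatment is DTT, which can suppress the vacuolar proteolysis that generates the score. If those cells actually capture more ER than starved cells, my correlations will favor the wrong genes. No established correction factor exists, so the primers must wait for a new measurement.

I will repeat the three conditions in fusion-defective fsc1Δ cells, fix with 1% glutaraldehyde and 4% potassium permanganate, and obtain thin-section electron micrographs. My new score will be autophagosomes enclosing a membrane ring, per cell, from over 50 consistently selected cells per condition. Their ER origin is inferred from appearance, so I will also delete yep1. Losing them supports specificity only if ordinary autophagosomes remain.

In the original strain, I will cross-check by imaging the background-corrected vacuolar share of cellular GFP, less the untreated share, remembering that this is unvalidated and depends on pH.

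Support for an outright reversal is slim, so I won't simply swap the labels. Capture and delivery will set the order for my shortlist, and cleavage will get its own column.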